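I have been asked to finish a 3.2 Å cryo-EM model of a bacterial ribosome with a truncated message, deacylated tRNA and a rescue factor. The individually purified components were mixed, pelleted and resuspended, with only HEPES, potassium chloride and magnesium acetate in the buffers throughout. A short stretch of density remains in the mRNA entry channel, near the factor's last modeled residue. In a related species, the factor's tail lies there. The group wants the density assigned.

A shortened message leaves basic residues and stacking surfaces free, so I should consider what else could have settled on them. That matters when a nucleotide is supplied at high concentration during assembly, because some may stay in the vacant channel despite pelleting and dilution. In that case I would fit the nucleotide to any compact, isolated density before borrowing from a homolog.

Here, though, the components were purified separately and saw only buffer and salts at every stage. No free nucleotide was added, so there is none to carry over. The factor's tail is the sensible first candidate, and I will proceed normally.

I will align the two proteins to confirm that the tail itself is conserved, then extend the chain from its last modeled residue, using the related structure as a guide. Bulky side chains should help me set the register. I will refine against one half-map and check against the other. If the density supports the tail, I will assign it and stop building where the backbone becomes unclear.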